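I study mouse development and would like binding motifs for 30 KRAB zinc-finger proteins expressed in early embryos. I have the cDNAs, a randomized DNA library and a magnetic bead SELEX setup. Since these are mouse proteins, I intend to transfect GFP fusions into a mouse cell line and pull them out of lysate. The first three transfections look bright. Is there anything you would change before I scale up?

I would make the proteins in wheat germ extract. For human C2H2 arrays, expect motifs from roughly half with wheat germ, one in six with human cell lysate and one in ten with E. coli-based translation. A native host does not ensure success, and neither do bright fluorescence and a correct western band. Those rates are approximate and may not carry over to mouse, so run a few identical constructs, including known binders, from both sources in one batch and count reproducible motifs. Keep your mouse cells for proteins that fail in wheat germ.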